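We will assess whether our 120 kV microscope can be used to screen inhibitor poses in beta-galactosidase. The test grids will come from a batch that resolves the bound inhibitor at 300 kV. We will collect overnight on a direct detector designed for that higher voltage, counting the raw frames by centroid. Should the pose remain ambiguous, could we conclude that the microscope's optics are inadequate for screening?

Low occupancy would ordinarily be my concern, but the same batch shows the inhibitor on another instrument.

The inference does assume that the centre of a deposit marks its starting point. That fails for asymmetric deposits, where a little signal far to one side has a disproportionate pull.

At 120 kV, about one electron event in four can span five pixels or more. Dim charge around these, probably backscatter, appears to take the centroid away from the point of entry. The map loses the fine detail that distinguishes poses, and you might reject a usable microscope because of its software.

Chromatic aberration may indeed prove limiting, but remove the counting loss first. For large events, choosing the brightest pixel clearly improves on the centroid, and dividing the single count equally among all the event's pixels improves on both. Adopt equal division from five pixels upward, with centroids below, and retest that cutoff and ranking, which rest on one detector model. Check the signal-to-noise gain against plain centroids under fixed alignments, then reprocess from motion correction before judging the pose.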